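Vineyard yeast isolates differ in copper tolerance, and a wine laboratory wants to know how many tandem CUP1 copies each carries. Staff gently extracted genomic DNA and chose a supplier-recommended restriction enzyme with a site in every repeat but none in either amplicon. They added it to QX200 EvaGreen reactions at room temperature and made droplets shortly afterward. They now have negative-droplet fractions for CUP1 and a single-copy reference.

Random loading leaves a fraction q = exp(−λ) of droplets empty, so λ = −ln(q) measures target-bearing molecules per droplet. Suppose an array of N copies enters the droplet generator as F target-bearing pieces. Then λ(CUP1)/λ(reference) estimates F. Complete cutting gives F = N, whereas an intact array gives F = 1. The ratio therefore measures copy number only if cutting precedes partitioning.

A supplier's recommendation does not establish that. HindIII-HF and BamHI-HF can barely cut in this supermix at room temperature, although ScaI-HF can work. The evidence is narrow, so test the actual combination.

Make 22 µL reactions from 1× supermix, 5.5 U of enzyme and about 140 ng of DNA. Give them 15 minutes at either room temperature or 37 °C. Run them on agarose alongside untreated DNA and DNA digested in the enzyme's own buffer. Adopt a condition that reproduces the control smear, or otherwise digest separately.

Rerun the isolates that way, checking that blanks gain no positives. Because a smear cannot prove F = N, also confirm agreement with a predigested sample.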